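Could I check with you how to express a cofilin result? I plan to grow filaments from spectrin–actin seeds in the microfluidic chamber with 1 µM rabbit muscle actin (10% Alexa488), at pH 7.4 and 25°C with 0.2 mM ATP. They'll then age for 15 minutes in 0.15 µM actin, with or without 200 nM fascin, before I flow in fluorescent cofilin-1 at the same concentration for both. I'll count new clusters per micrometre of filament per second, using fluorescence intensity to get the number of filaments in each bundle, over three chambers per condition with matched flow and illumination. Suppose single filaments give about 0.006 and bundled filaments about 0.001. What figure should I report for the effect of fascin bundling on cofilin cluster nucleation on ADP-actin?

I'll follow the actin first. It joins the filament carrying ATP, hydrolyses it within seconds and releases phosphate with a half-time of a few minutes at most. The flow carries that phosphate away. Since 0.15 µM actin is near the critical concentration, little fresh polymer forms during ageing, and after 15 minutes the filaments should be overwhelmingly ADP-actin apart from their tips. Could bundles retain phosphate and so merely look resistant to cofilin? To explain the whole gap, fascin would have to slow release at least severalfold. It binds the filament's outer surface and gives me no particular reason to expect that.

Next I follow the fascin. It exchanges, so it could leave in the flow if it were absent from the cofilin solution. I would keep it at 200 nM there, although any loosening of the bundles would tend to shrink the measured effect.

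Finally, cofilin binds, builds a cluster and becomes a counted spot. Spots could merge, leave on severed fragments or be missed against a bundle's background. For that to create the difference, about five of every six bundle clusters would have to go unseen. At 0.001 per micrometre per second, a bundle of a few filaments gains only about one cluster per several micrometres each minute, so early events should be resolvable. Slower cluster growth would mainly delay their appearance, leaving the subsequent slope similar. The denominator already accounts for filament number, so no further division is needed.

I would report that fascin bundling lowers the cofilin cluster nucleation rate on ADP-actin about sixfold, from 0.006 to 0.001 per micrometre of filament per second. That is a bundled-to-single ratio of 0.17, or a reduction of about 83%. I would give the cofilin concentration and typical bundle size alongside it.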